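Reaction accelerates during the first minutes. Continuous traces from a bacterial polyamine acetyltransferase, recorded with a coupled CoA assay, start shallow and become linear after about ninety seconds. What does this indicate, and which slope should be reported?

The likeliest cause is a lag in the coupling system: CoA has to accumulate until the detection reaction keeps pace with its production. Report the slope of the linear portion after the lag, provided it is independent of the amount of coupling reagent and less than about 10% of the limiting substrate has been consumed.

Three causes are worth separating, in this order:

- The coupling step may be slow. Double or triple the coupling enzyme. A shorter lag with the same final slope confirms the cause and validates the rate. If the slope also rises, keep adding until it levels off. A spike of 10 to 20 µM CoA without acetyltransferase shows the response time directly.
- The mixture may still be warming. Equilibrate the reagents and plate or cuvette for five to ten minutes, start with a small volume, and mix thoroughly.
- The acetyltransferase may activate slowly. This is plausible for SpeG-type enzymes, which bind polyamines allosterically and can change oligomeric state. Keep polyamine in every enzyme dilution, counting the carryover. Preincubate at each test concentration for five minutes, or longer if rates are still changing, and start with acetyl-CoA. Not every homolog need respond, so compare with an otherwise identical reaction started with polyamine-free enzyme. Check the final slopes too, since unprimed SpeG can give much lower catalytic efficiency and more sigmoidal saturation curves. If preincubation removes the lag or raises the rate, use that procedure routinely.

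If the cause remains unclear, measure CoA directly with DTNB in thiol-free buffer, using samples quenched every 15 to 20 seconds. A lag that survives both this and temperature equilibration probably belongs to the enzyme, and its duration should be reported alongside the steady-state rate.

For the existing traces, fitting from about two to four minutes is a reasonable starting point, subtracting a no-polyamine blank over the same interval. Inspect each substrate concentration separately, because the lag can vary, and including part of it at low concentrations can create false cooperativity. Confirm that halving the acetyltransferase halves the slope, and state the fitting window, any preincubation and the order of addition in the methods.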